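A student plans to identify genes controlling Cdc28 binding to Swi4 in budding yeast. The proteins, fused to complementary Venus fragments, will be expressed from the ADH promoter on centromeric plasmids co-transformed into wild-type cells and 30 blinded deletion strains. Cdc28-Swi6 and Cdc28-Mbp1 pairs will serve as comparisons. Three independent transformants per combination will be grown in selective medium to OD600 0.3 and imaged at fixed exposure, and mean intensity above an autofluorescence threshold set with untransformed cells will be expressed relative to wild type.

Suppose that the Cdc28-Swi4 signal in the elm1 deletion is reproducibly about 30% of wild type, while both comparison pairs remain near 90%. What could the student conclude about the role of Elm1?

Complementation signal depends on how much of each fusion is present as well as on whether the proteins meet. The two comparison pairs argue against a general failure of ADH-driven expression, plasmid maintenance, Venus maturation or accumulation of the Cdc28 fusion. However, neither contains the Swi4 fusion. If that protein fell to roughly a third of its usual level, or accumulated poorly in the nucleus, the same pattern could appear with binding unchanged. A constitutive promoter does not protect against altered turnover or localisation, and a change of that size is plausible in a strongly perturbed mutant.

The elm1 deletion is such a mutant, with elongated buds and a Swe1-dependent mitotic delay that alters Cdc28 activity. Morphology alone should affect all three pairs similarly, so it is an unlikely explanation for the selective loss. An altered cell cycle, however, could affect Swi4 and its association with Cdc28 specifically, without Elm1 acting directly on either.

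The student can conclude that Elm1 is needed for normal Cdc28-Swi4 reporter signal, but cannot yet say that it controls binding. Reduced binding and reduced availability of the Swi4 fusion both predict these numbers, so a test is required. Both fusions should be immunoblotted in mutant and wild type, with antibodies that recognise the relevant fragments, and nuclear levels checked using Swi4 fused to intact Venus. Normal abundance and localisation, together with rescue by ELM1, would support an effect on association. An elm1 swe1 double mutant would then help show whether it arises through the cell cycle delay.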